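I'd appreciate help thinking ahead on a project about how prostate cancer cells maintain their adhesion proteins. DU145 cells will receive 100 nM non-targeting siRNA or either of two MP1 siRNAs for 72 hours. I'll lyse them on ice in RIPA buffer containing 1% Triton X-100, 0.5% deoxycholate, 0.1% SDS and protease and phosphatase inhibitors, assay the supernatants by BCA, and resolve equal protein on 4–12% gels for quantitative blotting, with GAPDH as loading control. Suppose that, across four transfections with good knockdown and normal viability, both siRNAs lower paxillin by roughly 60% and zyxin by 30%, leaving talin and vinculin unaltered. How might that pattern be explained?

Let's start with what we actually measure, which is paxillin in the RIPA supernatant. Could knockdown have moved it into the pellet? To explain our result, about 60% of the normally soluble pool would have to become resistant to Triton, deoxycholate and SDS together. But much paxillin is cytosolic, and the adhesion-bound portion exchanges rapidly and is readily extracted by RIPA. Unchanged talin and vinculin also argue against whole adhesions being left behind. We would need massive, selective aggregation in viable cells, which is unlikely.

Could we be seeing an siRNA artefact? At 100 nM, off-target silencing is possible, but two different sequences would have to produce the same pattern across four proteins by coincidence. The steady talin and vinculin also count against a loading error or general protein loss.

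So we can draw two arrows from MP1, one to synthesis and one to degradation. MP1 and its partner p14 scaffold MEK–ERK signalling on late endosomes and belong to Ragulator, which supports mTORC1 activation. Losing those signals could reduce transcription or translation of particular proteins. Lower mTORC1 activity could also increase autophagy, for which paxillin is a known substrate. Talin and vinculin can be recruited and maintained without a full complement of paxillin, so they need not fall with it. Zyxin is sensitive to adhesion tension, and its smaller decline could be secondary or reflect shared regulation.

Our best reading is that MP1 is needed to maintain normal paxillin abundance and, to a lesser degree, zyxin abundance, through a selective effect on production or turnover. The blots don't tell us which, or whether the effect is direct. We would next measure both mRNAs, compare protein half-lives, and see whether bafilomycin or a proteasome inhibitor restores the proteins. Lower mRNA would point to transcription or transcript stability, faster protein decay to degradation, and neither to reduced translation.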